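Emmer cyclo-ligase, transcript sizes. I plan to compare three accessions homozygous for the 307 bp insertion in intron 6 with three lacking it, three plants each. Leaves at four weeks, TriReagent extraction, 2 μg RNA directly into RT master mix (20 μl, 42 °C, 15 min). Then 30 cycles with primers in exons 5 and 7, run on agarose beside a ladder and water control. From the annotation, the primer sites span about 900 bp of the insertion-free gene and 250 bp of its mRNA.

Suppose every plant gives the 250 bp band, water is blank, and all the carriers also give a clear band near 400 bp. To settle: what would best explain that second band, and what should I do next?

The obvious reading is that carriers make a second splice form containing about 150 extra bases. The insertion could supply splice sites that turn part of it into an exon, or activate a cryptic site nearby in intron 6. The 250 bp band shows that carriers still make normally spliced message too.

With no DNase step, some genomic DNA probably reaches the PCR, and the water control would not reveal it. Could it account for this band? The genomic product would be about 900 bp without the insertion and about 1,200 bp with it, as would fully unspliced RNA. Neither could be mistaken for 400 bp on agarose. Contamination would also affect both sets of plants, whereas this band follows the insertion across all nine carriers. Genomic carryover does not explain it.

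Insertion-associated alternative splicing therefore holds as the best explanation. Retention of the whole insertion would give at least 557 bp, so the size points to a shorter added segment.

Next, I will excise the 400 bp band from each carrier accession and Sanger sequence it alongside the 250 bp product, cloning first if the traces are mixed. Aligning these to the insertion allele will show where the extra sequence comes from and which splice sites are used. Translating it will show whether it adds amino acids, shifts the frame or introduces a premature stop.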